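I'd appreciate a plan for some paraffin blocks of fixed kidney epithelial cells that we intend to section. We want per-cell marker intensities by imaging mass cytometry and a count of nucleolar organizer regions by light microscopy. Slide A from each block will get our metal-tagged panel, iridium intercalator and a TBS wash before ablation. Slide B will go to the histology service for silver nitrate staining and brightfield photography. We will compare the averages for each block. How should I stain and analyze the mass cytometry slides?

Your silver and iridium go on different slides, which means that you can use the standard iridium protocol.

The pairing causes trouble when both reach one section. In paraffin sections of fixed epithelial pellets, iridium followed by TBS and 10 µM silver nitrate gives flakes containing both metals. The likely explanation is that the stains precipitate together, and another possibility is that residual chloride precipitates silver, which captures iridium. Either route needs silver on the iridium-stained section. Slide A never receives any, and sharing a block with slide B makes no difference because staining follows cutting.

Here is how I would proceed.

1. Cut both sections from each block, label them, and send slide B to histology for its usual stain and quality checks.

2. Dewax slide A, perform antigen retrieval, block, and apply the antibody panel according to your normal procedure.

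3. Apply iridium at your usual concentration, wash in TBS, and finish with your normal rinse and drying. There is no need to alter the wash or set up a comparison of counterstain combinations.

4. Acquire the images and review the channels as usual. Select the membrane and cytoplasmic markers that give clear staining.

5. Put each selected channel on a 0–1 scale, using its 0.5th and 99.5th percentiles as the limits, and average them. This gives each marker a comparable contribution to the boundary image.

6. Segment using the average together with iridium as the nuclear channel. Look over the masks, and if you also want the area of the whole pellet, confirm that the averaged image covers it.

7. Extract per-cell intensities from the original, unscaled channels and summarize them by block.

Set those summaries beside the brightfield counts from slide B, and run the experiment as you have designed it.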